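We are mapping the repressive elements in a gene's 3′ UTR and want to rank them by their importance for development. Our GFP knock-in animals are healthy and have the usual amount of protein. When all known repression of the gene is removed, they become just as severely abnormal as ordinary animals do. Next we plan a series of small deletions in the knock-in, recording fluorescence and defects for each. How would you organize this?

Defects in such a series appear when total protein activity crosses a threshold, whereas fluorescence follows protein amount. A slightly weakened fusion can support normal development and cross that threshold when hugely overexpressed, yet fall short after a rise of a few fold. Your severe genotype therefore cannot validate the tag for small deletions.

Build each precise deletion twice, by separately injecting GFP and untagged animals, and include combinations to catch redundancy. Keep both unedited parents.

Rank expression effects in the GFP series, as background-subtracted fluorescence relative to the tagged parent at the same stage and in the same cell type. Verify comparable mRNA changes in both series by RT-qPCR.

Rank developmental importance in the untagged series, grading GFP animals alongside. If they are equally derepressed but less affected, suspect the tag and compare a direct target between the parents.

This concern rests on a single tagged protein and may not apply to yours. Agreement between backgrounds for a moderate allele would justify phenotyping the rest in GFP animals.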